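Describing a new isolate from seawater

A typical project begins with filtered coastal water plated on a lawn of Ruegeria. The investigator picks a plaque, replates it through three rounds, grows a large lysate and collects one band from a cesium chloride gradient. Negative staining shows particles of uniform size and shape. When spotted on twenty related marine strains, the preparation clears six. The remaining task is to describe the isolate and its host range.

Such observations come from procedures that never read a genome. Picking plaques works if phages separate independently, a gradient sorts by density, and a micrograph records form. Two genomically distinct phages of the same appearance can pass all three and turn up together again in individual plaques. A spot would then clear wherever either member can lyse the lawn.

Until the contents are known, record that the stock has one morphotype, clears six strains and may contain several phages. Then proceed as follows, giving most care to the first two steps.

1. Treat particles from the assayed stock with nuclease, extract their DNA and sequence it deeply. Assemble all clean reads de novo. Inspect every viral contig, because keeping only the best one can discard a second phage.
2. Count complete genomes. Separate circular assemblies with their own terminase, portal and capsid genes indicate separate phages. Compare coverage and search unmapped reads for a minor member. If one genome explains essentially all viral reads, accept one phage within the detection limit and go to step 5.
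3. Otherwise, design primers specific to each genome, for example in the large terminase gene, and test lysates from several fresh single plaques. Propagate and resequence any with only one marker. Report co-occurring phages if the markers remain together.
4. Search the genomes for integrases, repressors and excisionases, and run the same PCR on uninfected host cells to check for a resident prophage. Lysogeny genes alone do not explain coexistence.
5. Confirm productive infection of each cleared strain by dilution plating or a rise in titer. For mixtures, add genome-specific quantitative PCR to see which member increases over the inoculum, since plaque counts cannot tell.

Evidence for such persistent mixtures is sparse, and their frequency and cause are unknown. Inflated host range is an inferred risk, and the coverage, prophage and quantitative PCR checks are precautions.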